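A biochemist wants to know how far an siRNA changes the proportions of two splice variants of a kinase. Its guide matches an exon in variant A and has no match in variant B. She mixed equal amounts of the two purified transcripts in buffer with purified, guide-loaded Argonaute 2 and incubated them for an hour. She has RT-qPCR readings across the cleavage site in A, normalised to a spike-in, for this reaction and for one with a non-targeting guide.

Start from what sets the amount of each RNA: the final amount equals the starting amount, plus what is made, minus what is destroyed.

In living cells, both production and decay can respond to an siRNA. An unmatched isoform often rises or falls there, depending on the siRNA and usually by less than the target, so every isoform must be measured.

This reaction, however, contains only purified components. Nothing is transcribed or spliced, so production is zero. There is no cellular decay machinery to recruit, and cleavage by Argonaute 2 requires extensive pairing, which B lacks. Its level relative to control is therefore S = 1, and the usual calculation holds.

For each tube, subtract the spike-in Ct from the Ct for A to obtain ΔCt. Subtract the control ΔCt from the treated ΔCt to obtain ΔΔCt. Since each efficient cycle doubles the product, the intact fraction of A is T = 2^(−ΔΔCt). The transcripts started equal, so the final ratio of intact A to B is simply T.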